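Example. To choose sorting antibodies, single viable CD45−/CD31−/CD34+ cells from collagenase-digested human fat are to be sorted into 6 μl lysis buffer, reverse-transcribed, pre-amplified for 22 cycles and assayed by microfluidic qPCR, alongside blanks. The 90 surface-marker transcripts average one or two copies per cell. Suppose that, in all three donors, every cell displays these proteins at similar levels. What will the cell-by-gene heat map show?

Start with what is in each cell at the moment of sorting. Surface proteins generally outlast their messages, so protein levels can be steady while transcripts come and go. With an average of one or two copies, Poisson variation alone leaves about 37% or 14% of cells with no copy of a given transcript. Transcriptional bursting makes zeros more common still.

The molecules that are present must then survive digestion and sorting, be released in the lysis buffer and be reverse-transcribed. If roughly 20–50% become amplifiable cDNA, a typical gene will be detected in only about 20–60% of cells. Pre-amplification for 22 cycles turns one successful cDNA into as many as a few million copies, enough to supply the chip's chambers, but it cannot recover a molecule that was absent or lost. The difference between zero and one molecule therefore becomes the difference between no signal and a convincing positive. The blanks will stay clean, because they test for contamination and cannot reveal losses.

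This is easily large enough to dominate the picture. Cells that are larger or lyse better will also be positive for more genes at once, so clustering can arrange them into apparent high and low groups. The same sampling operates in all three donors, so similar patchiness in each would not validate those groups.

The heat map will be a salt-and-pepper mosaic, with many and probably most entries undetected and the positives varying severalfold, despite uniform protein display. Any apparent subsets will mainly reflect transcript sampling and recovery, and antibodies chosen from them would stain a single population. Choose the sorting antibodies by flow cytometry of the proteins, ideally with index sorting to link staining to qPCR. Pooled lysate diluted to single-cell equivalents would show how much of the mosaic sampling and the assay can produce on their own.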